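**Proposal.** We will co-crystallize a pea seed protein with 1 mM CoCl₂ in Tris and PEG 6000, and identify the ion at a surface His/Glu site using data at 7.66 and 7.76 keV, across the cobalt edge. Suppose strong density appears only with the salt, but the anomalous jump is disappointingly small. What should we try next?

**Review.** This design can recognize only the intended occupant. Whenever a site is full but the expected signal is faint, something untested may account for the balance. With added manganese, that can be adventitious zinc, probably owing to stronger binding. For cobalt this is only a suspicion, but blaming noise could leave you reporting a cobalt site that is largely something else.

Before adding more salt, look for other metals at the site, because neither salt dependence nor a cobalt jump excludes them. Record 12 keV emission spectra from crystals with and without CoCl₂. On one crystal, repeat the cobalt pair at low dose, add 9.60 and 9.70 keV for zinc, and straddle the edge of anything else detected. Scale the peaks to ordered sulfurs. A shared site should jump at a second edge, and should then be reported as mixed.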